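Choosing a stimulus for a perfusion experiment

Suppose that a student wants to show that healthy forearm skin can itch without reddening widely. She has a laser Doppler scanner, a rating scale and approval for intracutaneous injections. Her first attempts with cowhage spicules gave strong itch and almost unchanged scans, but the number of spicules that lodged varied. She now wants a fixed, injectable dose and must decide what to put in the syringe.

Flare depends on the route as well as the agent. Injected cowhage extract produces a flare of ten or more square centimetres, against about one for spicules, apparently because the fluid reaches deeper mechano-insensitive C-fibres. She should therefore change agents when she changes routes. Suitable choices are 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. At this low concentration, BAM8-22 may redden the site but seldom causes spreading flare. The evidence is limited, so she should pilot both against vehicle and histamine.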